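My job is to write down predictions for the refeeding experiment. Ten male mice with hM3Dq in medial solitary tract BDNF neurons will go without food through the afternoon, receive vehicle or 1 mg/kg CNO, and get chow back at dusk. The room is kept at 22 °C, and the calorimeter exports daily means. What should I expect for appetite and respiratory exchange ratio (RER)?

I notice that we sample only one level of drive, and a high one. Driven hard enough, a control system can switch the body into a different mode, whose side effects may resemble the narrow function being tested.

Here that mode is probably torpor. At 1 mg/kg these cells can cool a mouse and cut its energy expenditure. I predict less eating and lower RER, then, but I'd be wrong to assign it all to appetite and fuel choice. Daily means could even reassure me falsely, as expenditure may dip for two hours while RER stays down for ten.

I'll export hourly traces and add 0.3, 0.1 and 0.03 mg/kg, with thermal images before dosing and at 2 and 24 hours. I expect the bottom dose to curb feeding with temperature and expenditure unchanged. I'll check that under our refeeding schedule, and base the claim on the lowest effective dose that passes.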